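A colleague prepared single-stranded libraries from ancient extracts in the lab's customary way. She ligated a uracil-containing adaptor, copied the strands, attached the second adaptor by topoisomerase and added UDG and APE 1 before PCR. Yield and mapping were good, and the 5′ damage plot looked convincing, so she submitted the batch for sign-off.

Most people would reach for that digestion to remove dimers, trusting the copy to preserve damage. Yet the copy is still incomplete when UDG attacks the sample's uracils, and 3′ C-to-T can disappear while all her checks pass. She should plot that end too. If it is flat, she should remake a library from the same extract, swapping the adaptor's uracil for an abasic dSpacer and dropping both enzymes. This keeps damage at both ends and still curbs dimers, though less effectively at very low input, so she should include dilutions and a blank.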